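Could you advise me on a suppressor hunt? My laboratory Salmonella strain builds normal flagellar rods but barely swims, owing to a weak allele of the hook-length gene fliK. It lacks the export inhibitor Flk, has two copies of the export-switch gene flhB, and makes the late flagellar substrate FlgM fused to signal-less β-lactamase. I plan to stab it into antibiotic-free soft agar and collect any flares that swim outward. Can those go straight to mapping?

Selected mutants can reach you by any route that passes your test. When Salmonella lacking the rod, hook and Flk is selected on ampicillin with this fusion, the survivors include secY mutants, which very likely deliver it to the periplasm through the general Sec pathway. That selection calls for deleting the flagellar pore gene fliP and retesting resistance.

Your test is swimming, however, and leaking a protein into the periplasm cannot move a cell through agar. Every swimmer has a working flagellar exporter. Purify one isolate from each independent flare and map it as planned.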